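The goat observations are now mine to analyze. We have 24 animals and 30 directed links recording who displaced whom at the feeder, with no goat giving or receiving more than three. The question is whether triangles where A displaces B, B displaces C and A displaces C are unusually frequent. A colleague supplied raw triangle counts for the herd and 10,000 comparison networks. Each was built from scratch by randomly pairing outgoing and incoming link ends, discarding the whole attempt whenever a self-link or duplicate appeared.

Do I need several runs before trusting this? That matters when each network is made by switching edges in its predecessor, because correlated samples can give wildly different significance on a rerun. Ours were built afresh, with invalid attempts thrown out whole, so they are exact, independent draws. There is no chain to get stuck, and this batch will do. The file also holds raw counts, so no shifting subgraph total complicates the interpretation.

I'll proceed normally: find the number b of networks with at least the herd's triangle count and report p = (b + 1)/10,001.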